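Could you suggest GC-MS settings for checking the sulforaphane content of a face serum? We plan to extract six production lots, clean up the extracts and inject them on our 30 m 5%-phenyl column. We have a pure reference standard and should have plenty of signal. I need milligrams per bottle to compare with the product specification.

The setting that matters most is the oven temperature. Sulforaphane decomposes to 3-butenyl isothiocyanate while traveling through a hot column, which shrinks its peak and puts a broad hump in front. Cooling the inlet and transfer line won't stop that reaction.

Program 60 °C for 1 minute, climb at 10 °C/min to 150 °C, and stay there for 14 minutes. Confirm with your standard that the whole peak is out, extending the hold if needed, and only then bake off the heavier serum ingredients.

Inject at 225 °C with a 20:1 split, which keeps inlet losses very small. A transfer line at 250–290 °C is fine. Calibrate against an internal standard such as 2,6-dimethylphenyl isothiocyanate, check recovery with spiked serum base, and scale to the bottle contents.

The evidence for this breakdown comes from standards on a single instrument, so I can't tell you how much a routine ramp would lose with your column and serum. Plan for it anyway, and assay all six lots with the 150 °C hold.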